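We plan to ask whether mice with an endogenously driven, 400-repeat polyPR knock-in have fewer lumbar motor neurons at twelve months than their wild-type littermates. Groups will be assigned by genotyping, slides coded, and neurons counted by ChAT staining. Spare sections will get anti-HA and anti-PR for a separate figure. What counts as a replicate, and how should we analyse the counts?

Biased counting would be most people's concern, and coded slides deal with it. I also notice a pair of tests with a common dependency, which can make a wrong answer look confirmed. Both polyPR stains require accessible epitope in fixed tissue, and in mice like yours both may be blank although the protein is made.

That would matter if those stains decided which animals or cells entered the comparison. But your groups come from DNA and your counts from ChAT, so blank spare sections cannot change a single number.

Analyse as usual, with the mouse as the replicate. Count evenly spaced sections through the same lumbar segments and average within each animal. Compare genotypes with litter as a blocking factor, and use your colony's between-animal variation to size the groups for a difference somewhat under 20%.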